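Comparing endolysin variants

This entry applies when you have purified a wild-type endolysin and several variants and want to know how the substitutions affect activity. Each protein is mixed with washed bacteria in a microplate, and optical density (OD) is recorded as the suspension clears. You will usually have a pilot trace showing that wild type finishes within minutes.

The usual practice is to stop when wild type finishes and compare initial slopes, which can make active variants look inactive. Lysis is often sigmoidal, and a damaged variant may wait over an hour, clear the well quickly and reach roughly wild-type killing.

1. **Record for at least three hours, and longer if curves have not leveled off.** This matters most, because no analysis can recover an unrecorded decline. Some endolysins need far less, and the figure has a narrow basis, so shorten future runs once your slowest variant has been seen to finish.
2. Use equal enzyme concentrations and cells near OD 0.6. Dilution alone lengthens the lag.
3. Read every minute, or faster at first to capture quick declines. Shake briefly every five minutes to limit settling.
4. Keep enzyme-free cells in every buffer throughout, since they also lose turbidity.
5. For cysteine-dependent enzymes, add parallel wells containing 10 mM dithiothreitol. It can alter the lag even of pre-reduced enzyme, so rescue does not establish oxidation.
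6. Correct for control decay and fit OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)]. Here A1 is the upper plateau, A2 the lower, t0 the midpoint and τ the width. Distrust fits to unfinished curves, whose lower plateau is unknown.
7. **Report lag, t0 − 2τ, and maximal rate, (A1 − A2)/(4τ), beside wild type.** A single slope confuses late onset with slow lysis. For an immediate decline, measure the steepest slope directly and call the lag unresolved. For a flat trace, state that no lysis occurred within that time at that dose.
8. Look over the raw traces, because correction can create apparent differences in final OD.
9. Count viable cells against time-matched controls at about one and three hours. The early count exposes a delay, and the later one shows whether killing catches up.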